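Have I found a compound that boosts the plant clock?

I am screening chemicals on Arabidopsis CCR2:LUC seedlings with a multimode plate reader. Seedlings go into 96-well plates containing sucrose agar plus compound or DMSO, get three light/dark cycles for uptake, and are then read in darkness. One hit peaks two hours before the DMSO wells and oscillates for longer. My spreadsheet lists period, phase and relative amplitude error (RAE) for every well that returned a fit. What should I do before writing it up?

Check whether your controls got worse during uptake. Three light/dark cycles in wells can damp the subsequent rhythm and delay it by around three hours. A compound that prevents this will seem to strengthen and advance the clock. Salicylic acid can act that way, though it can also shorten period, so avoid adding it as a stabilizer.

Set up DMSO wells with zero, one, two and three cycles before darkness. Sow together and vary the transfer day so that ages match at recording. Load the zero group late in the final light period and start at dusk. Run your hit alongside at each duration. This check matters because the effect has little independent confirmation and its cause is unknown.

Your spreadsheet also omits the weakest seedlings. Fit a common window of at least three cycles, report the percentage that fail, and compute (summed fitted RAEs + failure count) / all seedlings.

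If that score rises and peaks slip later in DMSO while treated wells hold steady, your hit is at least partly preventing deterioration. Use the shortest uptake that works, equal for all wells, with spare seedlings to cover failures.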